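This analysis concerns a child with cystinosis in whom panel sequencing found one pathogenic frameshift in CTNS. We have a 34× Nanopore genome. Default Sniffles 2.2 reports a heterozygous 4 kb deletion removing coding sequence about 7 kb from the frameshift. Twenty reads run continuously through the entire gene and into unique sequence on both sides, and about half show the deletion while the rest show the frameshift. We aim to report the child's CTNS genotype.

The first decision is whether the default calls are adequate. They can mislead when an allele remains unexplained and might carry an event over 50 kb. At that size, Sniffles filters on the ratio of central to flanking depth, so it can report one deletion while dropping a larger one. Here, individual reads cover both alleles from end to end, each allele has an identified variant, and the deletion is far smaller than the size at which that filter applies. No large missing segment can be hiding within either copy. We will therefore use the default calls and proceed as usual.

1. We will confirm that the spanning reads map uniquely and have good alignment quality across both variant sites.

2. We will take the deletion breakpoints from a consensus of the junction reads, then annotate the lost coding sequence and its effect on the reading frame.

3. We will check that the frameshift in the long reads matches the panel result, and review the routine small-variant calls across the rest of the gene.

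4. We will document phase by tabulating each spanning read at both sites. Variants in trans should divide the reads into a group with only the deletion and a group with only the frameshift. We will inspect any discordant read for basecalling or alignment error.

5. We will classify the deletion under the laboratory's usual criteria and confirm it by PCR across the junction.

6. If the deletion is confirmed and classified as pathogenic, we will report compound heterozygosity, giving both variants and the number of reads supporting their phase.

The reads already link the two sites and account for both alleles, so this report needs neither relaxed coverage filters nor optical mapping.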